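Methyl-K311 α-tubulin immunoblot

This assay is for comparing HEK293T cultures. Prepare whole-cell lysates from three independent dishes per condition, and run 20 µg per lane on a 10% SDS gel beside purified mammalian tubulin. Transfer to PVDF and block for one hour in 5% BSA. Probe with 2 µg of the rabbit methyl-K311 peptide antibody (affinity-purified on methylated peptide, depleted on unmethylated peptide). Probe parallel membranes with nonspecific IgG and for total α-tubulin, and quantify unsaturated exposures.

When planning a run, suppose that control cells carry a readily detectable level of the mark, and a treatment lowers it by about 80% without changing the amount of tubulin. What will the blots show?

The handling steps offer little opportunity to create or erase this mark. Lysine methylation survives heating, reduction and SDS, and methanol in transfer buffer does not methylate lysines. Denaturation should expose the site to a peptide antibody, while PVDF and BSA should not mask it. Using parallel membranes also avoids residual signal from stripping and reprobing.

The antibody could recognise unmethylated tubulin or a comigrating methylated protein such as eEF1A, which nonspecific IgG would not reveal. If such binding supplied a quarter of the control signal, an 80% loss would read as 60%. However, depletion on unmethylated peptide addresses the first possibility, and the second requires substantial recognition of methyl-lysine in an unrelated sequence. Nothing here suggests that, and the mark is readily detectable, so background is unlikely to conceal the change.

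The methyl-K311 blot should show a band at about 50 to 55 kDa, falling in treated lysates to roughly 20% of control after normalisation, or slightly more with residual background. Total α-tubulin should be unchanged, and the IgG membrane should be essentially blank there. Purified tubulin should mark the same position on the total blot, with its methyl signal depending on how methylated that preparation is.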